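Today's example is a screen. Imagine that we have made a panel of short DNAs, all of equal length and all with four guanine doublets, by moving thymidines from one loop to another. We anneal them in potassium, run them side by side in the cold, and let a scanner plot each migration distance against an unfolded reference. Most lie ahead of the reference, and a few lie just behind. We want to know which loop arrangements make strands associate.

You may want to score every straggler as a multimer. But what did we vary? We varied the loops, and loop topology alone can make a two-tetrad monomer slower than unfolded DNA. Our screen mixes up changes in fold with changes in strand number.

So take each slow variant to the NMR spectrometer. A two-tetrad monomer shows eight imino peaks, several beyond 12.0 ppm, and loses them all immediately in D2O. A multimer resonates mainly below 11.7 ppm and keeps some signal overnight. Don't just count peaks, because a symmetric dimer also has eight.

Next, cut the DNA concentration tenfold and, separately, the potassium. The peaks that gain ground are monomer peaks. Association grows with concentration, so multimers in your NMR tube need not be in your dilute screen.

Then melt and cool near the screening concentration, at 295 nm and 0.2°C per minute. Hysteresis suggests association, although its absence is not proof of a monomer. Slow monomers have few confirmed precedents, so test each variant before you score it.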